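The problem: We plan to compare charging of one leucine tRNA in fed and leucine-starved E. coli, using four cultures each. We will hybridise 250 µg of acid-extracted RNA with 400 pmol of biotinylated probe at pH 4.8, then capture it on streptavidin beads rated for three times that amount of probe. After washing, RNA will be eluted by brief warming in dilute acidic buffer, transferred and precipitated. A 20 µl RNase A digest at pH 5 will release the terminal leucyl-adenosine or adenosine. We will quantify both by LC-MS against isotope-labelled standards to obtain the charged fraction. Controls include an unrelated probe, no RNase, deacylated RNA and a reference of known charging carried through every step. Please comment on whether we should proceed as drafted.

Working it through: Starvation changes more than charging, so I looked at whether its other effects could reach your ratio.

It may change the abundance of this tRNA and hence the amount captured. However, both analytes come from the same captured pool, so overall yield cancels. Capacity also looks comfortable. Taking tRNA as roughly 15% of total RNA, 250 µg contains about 1,500 pmol, of which one leucine species is typically a few percent. Your 400 pmol of probe exceeds that, and the beads exceed the probe.

Hydrolysis during hybridisation, warming or digestion would matter more, because it converts leucyl-adenosine into apparent uncharged signal and would compress the difference between conditions. But the ester is relatively stable in acid, you keep it acidic throughout, and the reference of known charging would reveal either appreciable loss or preferential recovery. Differences in ionisation between the analytes or extracts are handled by the labelled standards.

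Starved cells may also contain more RNA fragments and different amounts of free adenosine. RNase A cuts after pyrimidines and leaves phosphates on internal products, so internal adenosines do not become the free nucleoside. Only suitable RNA ends contribute. Your unrelated probe measures nonspecific carryover of those, while the no-RNase sample reveals pre-existing nucleoside. Deacylated RNA establishes the background for the charged signal.

Finally, related leucine tRNAs can respond differently to starvation, and an unrelated probe does not test cross-hybridisation. From general knowledge, though, their anticodon and long variable arms offer enough differences for ordinary probe design to distinguish them, and nothing you describe suggests a poorly chosen probe. I would not add an experiment on that basis.

I am fairly confident that the comparison will measure what you intend, since the plausible distortions either cancel in the ratio or would show up in controls you already have. Proceed as drafted.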